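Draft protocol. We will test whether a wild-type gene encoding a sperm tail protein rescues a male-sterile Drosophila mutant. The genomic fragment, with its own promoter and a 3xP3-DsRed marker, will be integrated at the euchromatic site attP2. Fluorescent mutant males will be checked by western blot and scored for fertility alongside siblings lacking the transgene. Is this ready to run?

Comments. Differences in rearing could confound fertility, but sibling controls cover that. The design also leaves a strong promoter beside the sequence being tested. Within a piRNA cluster, this can mask an insert's effect despite abundant small RNAs, possibly by disturbing how heterochromatic transcripts are handled, and a null there calls for marker excision and retesting. Here, however, an ordinary messenger RNA is made from its own promoter in euchromatin. Marked rescue constructs are well established at attP2, and no cluster processing is involved. Go ahead as drafted.

1. Select fluorescent transformants and verify integration by PCR.
2. Cross the transgene, with its marker, into the mutant background.
3. Confirm the protein in testis extracts.
4. Mate carriers and their control siblings singly, and compare progeny counts.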